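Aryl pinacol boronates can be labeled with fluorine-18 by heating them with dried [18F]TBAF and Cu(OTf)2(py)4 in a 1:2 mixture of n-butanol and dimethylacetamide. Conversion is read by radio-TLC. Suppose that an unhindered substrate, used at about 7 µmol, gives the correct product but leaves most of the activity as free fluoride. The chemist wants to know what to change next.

The customary response is to add more precursor, but this spends material on a loss that addition order may be causing. First stir the dried fluoride, dissolved in n-butanol, with only the copper solution for 5 minutes at room temperature. Then add the boronate, equimolar with copper, and heat at 110 °C for 10–15 minutes. At low loading this can roughly double conversion, possibly because a copper–fluoride complex forms first. Support is limited, so run replicates both ways on your substrate before raising the loading.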